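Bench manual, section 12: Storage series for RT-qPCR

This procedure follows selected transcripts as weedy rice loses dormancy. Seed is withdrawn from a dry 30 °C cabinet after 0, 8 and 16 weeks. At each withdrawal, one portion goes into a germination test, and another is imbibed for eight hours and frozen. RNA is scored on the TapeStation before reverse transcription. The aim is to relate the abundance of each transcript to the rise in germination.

1. Set a separate integrity expectation for each withdrawal. Allow week 16 to fall about two units below week 0, because warm afterripening can lower RNA integrity in fully germinable seed, and brief imbibition does not restore it.
2. Pilot all three ages. The allowance derives from RIN in one genotype, the TapeStation's RINe is not identical, and the decline need not be linear.
3. Admit scores near 6, since a blanket minimum of 7 could cut off the nondormant end of the series. Use short amplicons and the same random-primed reverse transcription throughout to tolerate fragmentation.
4. Put week 0 in every extraction batch. A reproducible deficit beside sound controls implicates storage, making repeats unproductive. Weak controls, scattered replicates or scores much below 6 call for troubleshooting.
5. Do not routinely adjust expression for integrity. It changes along with dormancy, so adjustment can flatten a real trend.
6. Imbibe extra portions for several days in cold that blocks germination. An expression change found in only one of two equally low-scoring sets is harder to blame on degradation.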